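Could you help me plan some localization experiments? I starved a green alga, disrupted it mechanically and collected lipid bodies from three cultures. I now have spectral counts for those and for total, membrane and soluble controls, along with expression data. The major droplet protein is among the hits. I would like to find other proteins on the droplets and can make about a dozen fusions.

Let abundance decide most of the dozen. In crude material, even the major droplet protein may be no more concentrated than in any control, so an enrichment requirement can throw away what you want. Don't use its ratio as a benchmark or as grounds for starting over. It is enough that it is plentiful and that staining shows intact droplets.

Begin with proteins seen in all three isolates and supported by at least two peptides. Calculate counts per residue, scale each sample to sum to one, and average. Then take ratios to each control, noting absences.

A place in the highest 10% earns admission by itself. So does exclusive detection, any ratio above ten, induction above fivefold or lipid-related homology. Remove evident contaminants and work downward by abundance. Between close neighbors, favor enrichment over all controls, but save a few places for plentiful, unenriched proteins. Induction should not lift a scarce protein, and a missing hydrophobic anchor should not sink an abundant one.

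These thresholds are provisional. Test each fusion with Nile red, and expect fewer than half to colocalize.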